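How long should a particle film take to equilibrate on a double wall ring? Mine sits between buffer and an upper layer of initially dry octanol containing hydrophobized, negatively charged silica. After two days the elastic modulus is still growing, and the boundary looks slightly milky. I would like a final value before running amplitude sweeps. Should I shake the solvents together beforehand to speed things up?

You may be measuring a growing sediment. A ring, like a bicone, feels material lying on the interface as well as material adsorbed there. Oil/water interfaces are usually negative and can repel your silica, yet water dissolving into octanol appears to weaken repulsion between particles, so they clump and drop. Shaking the solvents together supplies that water from the outset and may make matters worse.

Prepare dispersions in dry, partly wet and saturated octanol, and one in dry octanol over buffer. Use your trough's material and oil depth, and follow haze and supernatant concentration for two days. Estimate the deposited monolayers as N ≈ ΔcH/(0.6ρd), using the mass concentration lost Δc, oil depth H, particle density ρ and diameter d.

Separately, compare pendant drop tension with a particle-free blank at several pH values. Unchanged tension alongside haze and an endless rise indicates probable sedimentation, though sparse adsorption remains possible.

If water promotes settling, start dry, keep only data preceding appreciable deposition, and skip the late sweeps. The evidence for this mechanism is indirect, so let your own samples set the cutoff.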